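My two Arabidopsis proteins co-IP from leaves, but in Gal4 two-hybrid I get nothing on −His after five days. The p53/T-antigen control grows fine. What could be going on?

My best bet is that one fusion is poorly expressed or misfolded in yeast, or that the interaction needs something from the plant. The p53/T-antigen control only shows that the strain and plates work, and a co-IP doesn't prove direct binding.

Start by blotting both fusions (Myc for pGBKT7, HA for pGADT7), using NaOH or TCA extraction to limit degradation. If one is missing, check the reading frame and try individual domains. Remove any transit peptide, signal peptide or membrane anchor, since both proteins must reach the nucleus. For integral membrane proteins, switch to split-ubiquitin.

If both are present, Gal4 may be obstructing the binding site, or binding may be weak. Swap bait and prey, and try C-terminal fusions. Spot tenfold dilutions from an OD600 of 0.5 on −Leu/−Trp/−His with no 3-AT and with 1 mM, and follow them for a week at 30°C and 22°C. Include empty-vector controls and, ideally, a known partner for each protein.

If that stays blank, suspect a bridging protein, phosphorylation or a ligand that yeast lacks. Repeating the co-IP after nuclease or phosphatase treatment tests for nucleic acid bridging or phosphorylation dependence, and a candidate bridge can be coexpressed from pBridge.

My fallback would be split luciferase in Nicotiana benthamiana to confirm association, plus a pulldown with purified proteins to test direct binding.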